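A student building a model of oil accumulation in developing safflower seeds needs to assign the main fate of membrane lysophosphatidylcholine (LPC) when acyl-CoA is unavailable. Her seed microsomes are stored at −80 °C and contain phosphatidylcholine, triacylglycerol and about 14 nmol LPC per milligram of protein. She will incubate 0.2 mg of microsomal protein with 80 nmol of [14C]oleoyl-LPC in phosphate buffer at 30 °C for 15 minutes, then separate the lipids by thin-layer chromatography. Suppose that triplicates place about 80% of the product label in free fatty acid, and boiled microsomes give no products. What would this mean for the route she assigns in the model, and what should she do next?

A radiolabel assay reports the fate of an endogenous pool when the label mixes with that pool without much changing it or its surroundings. Here, 0.2 mg of protein brings about 2.8 nmol of LPC, and she adds 80 nmol, nearly thirty times as much. Saturating substrate is reasonable for measuring a soluble enzyme's capacity, but LPC is a detergent and these enzymes sit in membranes. At 400 nmol per milligram, it is probably comparable to all the microsomal phospholipid present. I don't know the volume, but long-chain LPC partitions strongly into membranes, so ordinary dilution would not rescue this.

Could the fatty acid be spurious? The boiled control argues against chemical hydrolysis or contaminated substrate, and fatty acid separates readily from phospholipids on a plate. Storage at −80 °C is routine and gives me little concern. I accept enzymatic release, although neither boiling nor replication tells me whether it dominates in an undisturbed membrane.

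What could compete without acyl-CoA? One LPC can donate its acyl group to another, producing phosphatidylcholine and glycerophosphocholine. More substrate might seem to favour that reaction, but a membrane transacylase could saturate or be inhibited by detergent while a lysophospholipase keeps working on micelles. The ranking could then reverse at native abundance. Label accounting doesn't explain the result away, since each labelled chain in phosphatidylcholine still represents one LPC consumed.

She therefore needs the product split with the pool nearly unchanged. Adding 0.3 nmol raises it by about a tenth and, at a typical 50 mCi per mmol, supplies over 30,000 dpm. That is ample, though so small a pool may turn over quickly.

I would leave the route unassigned, because the result shows hydrolytic capacity under LPC overload. She should repeat with about 0.3 nmol of labelled LPC per 0.2 mg protein, sample from 30 seconds to 15 minutes, and assign the route from initial rates of fatty acid and phosphatidylcholine labelling. I am confident the original dose is unrepresentative, while hidden transacylation remains a real but unproven risk.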